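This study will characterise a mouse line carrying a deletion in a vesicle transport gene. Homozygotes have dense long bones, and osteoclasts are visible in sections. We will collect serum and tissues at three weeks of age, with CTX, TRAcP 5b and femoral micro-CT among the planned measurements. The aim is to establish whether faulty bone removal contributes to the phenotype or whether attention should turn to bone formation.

The primary measure of osteoclast function will be pit volume per osteoclast in culture. Serum CTX will be secondary because it can reach roughly 2.5 times normal in globally Snx10-deficient mice, whose osteoclasts barely resorb mineral. Whether our line shares this mismatch is unknown. The ratio of CTX to TRAcP 5b will not decide the matter either. Bench experience is that Snx10 silencing lowers TRAP secretion along with resorption, so a ratio might conceal a transport defect.

1. We will measure serum CTX in six homozygotes and six wild-type littermates and fix one tibia from each for histology.
2. We will isolate precursors from the same animals. If bone fills the mutant marrow cavities, spleen will be the source for both genotypes.
3. We will seed equal numbers on bone slices and differentiate them with M-CSF and RANKL. Slices are specified because mineral coatings can miss a failure to digest collagen.
4. We will count osteoclasts, remove the cells and measure pit volume. Total pit volume divided by osteoclast count will give one value per mouse for comparison between genotypes.
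5. We will repeat the culture if wild-type cells barely resorb.
6. We will compare the culture results with serum CTX. Disagreement will identify a mismatch without establishing why it occurs.

The culture measures cellular capacity and will not be presented as total resorption in the mouse. It is chosen for its directness, as its diagnostic accuracy has not been compared with that of CTX.

If mutant cells resorb normally, we will interpret CTX only with the tibial histology, because resorption could still fail in vivo. If they form but resorb poorly despite normal or raised CTX, we will classify them as defective and stop using serum to assess their function.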